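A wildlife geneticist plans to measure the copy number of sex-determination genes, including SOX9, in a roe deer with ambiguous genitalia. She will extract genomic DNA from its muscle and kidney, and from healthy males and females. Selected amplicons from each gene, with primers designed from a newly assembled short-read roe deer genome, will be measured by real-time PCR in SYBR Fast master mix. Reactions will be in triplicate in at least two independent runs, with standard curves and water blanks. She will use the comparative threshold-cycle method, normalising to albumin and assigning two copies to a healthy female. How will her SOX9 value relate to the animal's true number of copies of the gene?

SYBR Green reports any double-stranded product, so your threshold cycle reflects how many templates the SOX9 primers can amplify. Dividing by albumin corrects for DNA input, and the healthy female sets the scale. Both genes are autosomal, so neither the animal's sex chromosomes nor XX/XY chimerism would shift that ratio.

The main alternative template would be a SOX9 pseudogene, which a short-read assembly could miss and a melt curve might not distinguish. However, one shared across roe deer would also be present in your calibrator. A deer with no duplication would still read two, while one with three real copies and two equally amplified pseudogene copies would read 2.5, so the gain would be muted. A false gain needs an extra, amplifiable pseudogene copy in this animal that the controls lack. Nothing here suggests that, and agreement among your healthy deer would make it less likely still. An amplicon anchored in an intron would exclude a processed copy altogether.

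Unequal amplification also deserves a thought, since three copies differ from two by only about 0.58 cycles. Your standard curves will reveal an efficiency mismatch, and a few percent matters little at similar DNA inputs. Tissue-specific inhibition large enough to mimic a copy should show up as disagreement between muscle and kidney.

Your value should therefore track the true copy number, reading near two for normal dosage, three for a heterozygous duplication and one for a heterozygous deletion, with scatter of roughly a few tenths of a copy. The plan is sound as it stands. The count applies to the stretches you amplify, so establishing the boundaries of a gain would be follow-up work, and a value of two would leave changes in distant enhancers untested.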